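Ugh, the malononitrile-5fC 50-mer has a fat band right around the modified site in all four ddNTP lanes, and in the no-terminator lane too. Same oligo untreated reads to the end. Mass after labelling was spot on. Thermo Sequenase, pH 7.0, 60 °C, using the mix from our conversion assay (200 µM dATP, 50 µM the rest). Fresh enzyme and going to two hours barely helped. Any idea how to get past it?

Your dATP-heavy mix is the likely cause. At pH 7.0, Thermo Sequenase inserts either A or G opposite the adduct, and it pauses after A. Favour G by using 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP, scaling each ddNTP to keep its ratio unchanged. Expect some ddG termination at the site, so it can look like C. Keep the old mix for your conversion assay, where A insertion is the signal.

The other possible contributor is pH. Thermo Sequenase prefers alkaline buffer, and Tris set to 7.0 at room temperature falls to nearly 6 at 60 °C. Try the supplied buffer, though G competes less well there, or, if your pairing needs neutral pH, MOPS adjusted at reaction temperature.

To separate these, run four two-hour reactions without terminators: your current conditions, the new mix, higher pH, and both. Run an untreated sequencing ladder alongside. A stop one base before the site means insertion is limiting and calls for more dGTP, while a stop at or just beyond it means extension is. In that case, lower the dATP:dGTP ratio further, watching for new stops from dATP shortage. Some pausing may remain.

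If it stays strong, try 0.5 mM MnCl2, rechecking the base call because manganese lowers fidelity. Failing that, follow the sequencing reaction with a 15 minute chase using 500 µM dNTPs, about 2 mM extra MgCl2 and a lesion-tolerant polymerase such as Dpo4. Stalled strands can still extend, whereas dideoxy-terminated ones stay put, so this should clean up the site, though it won't strengthen the downstream ladder. You only need enough bypass to read a few bases beyond it.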